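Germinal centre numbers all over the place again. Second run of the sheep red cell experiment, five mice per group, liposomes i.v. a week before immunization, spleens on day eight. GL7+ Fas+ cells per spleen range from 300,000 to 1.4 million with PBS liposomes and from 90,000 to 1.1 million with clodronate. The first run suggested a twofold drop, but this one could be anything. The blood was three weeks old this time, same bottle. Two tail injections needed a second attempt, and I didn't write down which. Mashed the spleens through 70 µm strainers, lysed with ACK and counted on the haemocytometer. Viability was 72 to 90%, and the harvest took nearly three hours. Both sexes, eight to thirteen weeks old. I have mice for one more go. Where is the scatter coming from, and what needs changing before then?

My best bet is uneven immunization with ageing blood, with variable depletion on top. Your controls already span nearly fivefold, so clodronate delivery can't explain everything, and a twofold drop could easily be hiding in there. I'd tackle the causes in this order:

- Older sheep cells lyse and can give weaker, patchier responses. Use a fresh bottle, wash until the supernatant is clear, and give a counted dose, say 2 × 10⁸, by your usual route. Resuspend before every mouse.
- Mixed sexes and ages add spread. Use one sex within a two-week age window if possible. Otherwise, pair mice by sex and age, split each pair between treatments, and mix treatments within cages.
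- A partly missed injection could explain the high clodronate values. Warm the tails, mix the liposomes before each draw and record every retry. Freeze a weighed piece of each spleen for MARCO or SIGN-R1 staining, since marginal zone macrophages should still be scarce at harvest, whereas red pulp macrophages will be returning.
- Germinal centre cells die quickly, and 72% viability suggests some losses. Harvest in small batches, alternating groups, into cold medium with 2% serum. Time the ACK identically and use beads to count an aliquot taken before lysis.

Before using more mice, plot germinal centre percentage and total splenocytes separately against sex, age, viability and harvest order. Within a treatment, steady percentages with scattered totals point to recovery or counting, while percentages that fall with viability point to handling. If percentages scatter regardless, suspect the immunization or the mice.

Clodronate can also shrink the whole B cell pool, lowering germinal centre counts without impairing priming. This varies between labs, so check total B cells by treatment in both runs. If they fall, compare germinal centre cells as a percentage of B cells and report the overall loss separately.

For the last run, aim for eight to ten per group, and set exclusion rules for failed injections beforehand. Analyse log counts (and log percentages if the pool shrank) from all three runs with run and sex as factors, and report the fold change with its confidence interval. If you only have five per group, that combined estimate is your best chance of an answer.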